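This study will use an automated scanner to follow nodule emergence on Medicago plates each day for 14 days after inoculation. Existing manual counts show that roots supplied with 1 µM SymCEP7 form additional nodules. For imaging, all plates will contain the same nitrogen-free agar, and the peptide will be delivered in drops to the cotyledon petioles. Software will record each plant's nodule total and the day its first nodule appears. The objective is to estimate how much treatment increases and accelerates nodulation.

Dose will be recalibrated because a comparison using only the root concentration would probably measure inhibition. Petiole delivery bypasses the root endodermis and requires far less peptide. We predict more nodules at 10 pM to 10 nM, no detectable change at 100 nM, and fewer, later nodules at 1 µM.

The analysis will cover water and seven tenfold levels from 1 pM to 1 µM, with about 24 plants per level and an independent repeat. The positive control will be 10 nM. Dosing must begin by inoculation. Later starts appear ineffective, although evidence is sparse, so any will be examined separately.

Day-14 totals will be analysed by negative binomial regression, and first appearance by a discrete-time survival model, with plants lacking nodules censored at day 14. Both models will account for plate and run. Dose will be categorical, since a single slope or saturating curve would obscure opposing effects. Contrasts with water will be two-sided and adjusted for multiplicity.

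Absent promotion will prompt testing of lower concentrations before delivery is judged to have failed. Any promotion will be checked for loss in cra2 mutants.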